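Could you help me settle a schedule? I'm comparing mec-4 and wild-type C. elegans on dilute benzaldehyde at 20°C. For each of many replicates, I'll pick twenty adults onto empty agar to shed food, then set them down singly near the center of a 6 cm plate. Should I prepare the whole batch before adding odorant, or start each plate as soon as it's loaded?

Putting a mutant on wild type's clock always makes me ask whether something will hold it up, since a late performer can be scored as a poor one. In vaccinated mice, T cells against a tumor self-antigen can be overlooked because they build up weeks after the antiviral peak.

For mec-4, the known holdup is about 15 minutes of clumping after washing, during which the gradient ages. That probably lowers its score, and is why washed worms should be left to separate before odorant goes on.

Your worms are never washed, and they begin apart, so there are no clumps to wait out. Start each plate as soon as it's loaded. Add odorant and solvent, trap and count as you normally would, and give both strains the same running time.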